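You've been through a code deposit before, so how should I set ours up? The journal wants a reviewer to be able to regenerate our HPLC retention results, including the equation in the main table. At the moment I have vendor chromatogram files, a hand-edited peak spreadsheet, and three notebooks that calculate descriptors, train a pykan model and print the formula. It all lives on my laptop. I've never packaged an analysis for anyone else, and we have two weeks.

Build one folder in which a single command regenerates the results, and deposit it on Zenodo. Two weeks is enough, but tackle the equation first. Even when a fixed seed reproduces the network's score, pykan's symbolic conversion can return a different, occasionally useless formula, probably by amplifying tiny numerical differences.

1. Today, back up everything before rerunning, since pykan can overwrite its checkpoints. Save the model behind the table (before and after conversion, if you have both), its full-precision equation, the scaling constants and the split. Record your Python version and run pip freeze.

2. On days 2 and 3, organise the data. Keep vendor files untouched in data/raw, alongside CSV or AIA exports and the HPLC method. Export the peak spreadsheet as a documented input, with compound identifiers, source files, and each manual edit and its reason. Say where you can't reconstruct an edit.

3. On days 4 to 6, number the notebooks, make paths relative and get each running from a fresh kernel. Write manual pruning and symbolic choices into the code, and save the descriptors, which can vary between software versions.

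4. On days 7 and 8, script two routes using nbconvert. The default loads the saved equation and regenerates the table without repeating the conversion. The second retrains from scratch. Try five to ten seeds, and repeat three about six times each, including the published seed and the worst. Report how much the formula and error vary within and between seeds, counting failures, and give each formula's R² against its network's predictions to show whether conversion was at fault.

5. On day 9, write a README with installation steps, commands, runtime and expected numbers with tolerances. Add pinned requirements and licences, typically MIT for code and CC BY for data, with your coauthors' agreement.

6. On days 10 to 12, have a colleague run it on another computer using only the README, and fix wherever they get stuck.

7. Upload, reserve a DOI for the manuscript and test the reviewer link while logged out.

If you can't recover the table's equation, update the manuscript to one you have saved and checked, and tell the editor. Also include a tiny script that evaluates the equation exactly as printed, without pykan. It catches over-rounded coefficients and gives the reviewer a check even if installation fails.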